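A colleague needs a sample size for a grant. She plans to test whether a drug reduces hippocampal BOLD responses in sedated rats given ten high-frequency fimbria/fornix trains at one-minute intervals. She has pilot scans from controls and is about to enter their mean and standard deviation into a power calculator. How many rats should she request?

That standard deviation probably spans two populations. About half of rats show a lingering first hippocampal response, suggesting afterdischarges, and their late responses are larger too, so omitting train one won't rescue her calculation. She should sort the pilot sessions by first-response recovery, average trains five to ten per rat, and power a comparison within a class using that class's mean and spread. If she needs n rats per arm in that class, she should request about 2n, plus a margin. The fraction rests on limited evidence, and the drug could shift it, so she should check her own counts.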